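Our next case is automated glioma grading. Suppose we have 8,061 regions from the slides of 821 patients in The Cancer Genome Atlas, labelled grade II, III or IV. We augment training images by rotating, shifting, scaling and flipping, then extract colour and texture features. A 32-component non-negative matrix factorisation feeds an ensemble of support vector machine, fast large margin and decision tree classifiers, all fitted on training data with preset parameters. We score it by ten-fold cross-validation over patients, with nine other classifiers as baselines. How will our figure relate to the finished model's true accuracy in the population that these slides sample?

The first thing to check is whether anything from a test patient can reach training. With about ten regions per patient, splitting by region would let the model recognise a slide's staining and texture. You split by patient, augment only training images, and fit both the factorisation and the classifiers on training data with preset parameters, so that route is closed. The nine baselines add no selection bias as long as the ensemble remains your model whatever they score.

One might also wonder whether training on 90% and testing on small folds flatters the result. Each fold holds about 82 patients, so its score will be noisy, but noise has no preferred direction, and the pooled figure tests all 821 patients once. Each fold's model learns from about 739 patients, slightly fewer than the finished model will, which tends to make the estimate pessimistic. At this size, the difference is probably around a percentage point or less.

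Colour features could also pick up hospital staining habits that correlate with grade. That could matter considerably at a new hospital, but you are asking about the population these slides sample, where the same sites and associations are present. It therefore does not inflate this particular estimate.

Your figure should be a nearly unbiased estimate of the finished model's accuracy in that population, and if anything slightly low on average. Sampling error could put it on either side, by roughly two to three percentage points at 95% confidence if accuracy is around 80 to 90% and patients are treated as the independent units. It applies at the level you score, so accuracy per region estimates accuracy on regions from new patients.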